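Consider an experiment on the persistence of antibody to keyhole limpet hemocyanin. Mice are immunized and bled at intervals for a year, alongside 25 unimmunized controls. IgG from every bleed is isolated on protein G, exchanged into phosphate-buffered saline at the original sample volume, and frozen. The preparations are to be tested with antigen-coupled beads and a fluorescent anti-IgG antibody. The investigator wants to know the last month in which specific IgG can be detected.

A question about persistence turns on weak signals, so first consider what accompanies the antibody into the well. Fresh or promptly frozen serum contains active complement, which can suppress bead signals roughly two- to tenfold, probably by obstructing the secondary antibody. Weak samples then read as negative while strong ones stay positive. With such serum, one heats samples and negatives at 56°C for 30 minutes and tests at low dilution. Experience differs between laboratories, so the benefit must be checked on paired heated and unheated aliquots.

Here the IgG has been isolated on protein G and placed in saline. Purification has left the working complement system behind, so heating has no purpose and the ordinary procedure applies.

1. Dilute representative early, peak, late and control preparations in twofold steps. Choose the dilution that best separates weak positives from controls, and use it throughout.
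2. Incubate each preparation in duplicate with antigen-coupled and antigen-free beads. Include a buffer blank and a common positive reference on every plate.
3. Wash the beads, add the fluorescent anti-IgG, incubate, wash again and record the median fluorescence.
4. Confirm that antigen-free beads stay near background, that the reference agrees between plates, and that signal falls with dilution once below saturation.
5. Set the cutoff at the mean plus three standard deviations of the 25 controls, purified and diluted in the same way.
6. For each mouse, record the last bleed above the cutoff and the first subsequent bleed below it.

The response became undetectable between those two bleeds. If the final sample is still positive, report that antibody persisted for at least a year. Describe samples below the cutoff as not detected under these conditions, since some antibody is lost in purification and every assay has a detection limit.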